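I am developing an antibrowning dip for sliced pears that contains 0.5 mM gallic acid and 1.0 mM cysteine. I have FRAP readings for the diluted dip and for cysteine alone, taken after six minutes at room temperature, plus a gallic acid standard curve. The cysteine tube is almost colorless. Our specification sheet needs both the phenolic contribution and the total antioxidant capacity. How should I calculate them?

The usual calculation subtracts the cysteine reading and assigns the rest to gallic acid, but that could overstate your phenolic contribution about twofold. Cysteine inflates a phenol's FRAP signal despite barely responding alone. Allowing one or two extra electrons per cysteine tends to undercorrect, so make new measurements.

For the phenolic figure, add 2.5 moles of mercury(II) acetate per mole of cysteine before the FRAP reagent. That is 2.5 µmol per mL of undiluted dip. Less than one equivalent masks incompletely and more than 2.5 causes turbidity, and both read high. Confirm that mercury leaves the blank unchanged and that a masked standard mixture matches gallic acid alone within about 10%. Mercury is highly toxic, so keep it away from food areas and collect it as hazardous waste.

For the total, run CUPRAC on unmasked dip. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted sample. Read at 450 nm after 30 minutes, and check that the dip matches its summed ingredients within about 5%.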